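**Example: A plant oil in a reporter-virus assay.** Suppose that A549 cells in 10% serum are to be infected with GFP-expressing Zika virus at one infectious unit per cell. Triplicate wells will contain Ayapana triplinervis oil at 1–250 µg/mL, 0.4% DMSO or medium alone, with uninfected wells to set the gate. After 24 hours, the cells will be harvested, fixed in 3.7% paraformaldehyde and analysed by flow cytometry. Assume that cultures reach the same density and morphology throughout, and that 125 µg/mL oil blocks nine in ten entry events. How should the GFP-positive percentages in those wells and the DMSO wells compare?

I picture myself as an A549 cell, bathed in serum and oil as the virus arrives. Could the oil hurt me enough that I fail to make GFP? To mimic this much inhibition, it would have to kill or disable most of us, yet my neighbours and I keep our shape and reach normal density. Subtle stress is possible, but unlikely to contribute much.

Over the first hours, I receive one productive entry on average in DMSO, but arrivals are random, so I have about a 37% chance of escaping. In oil, my average falls to 0.1 and my chance of escaping rises to about 90%. If infected, I accumulate GFP, and I look positive whether one virus entered or three. Late in the day I may release progeny, but newly infected neighbours have little time to brighten. Harvesting and fixation then leave my GFP in place.

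I therefore expect far fewer positives with 125 µg/mL oil, reflecting real entry inhibition: roughly 10% against 63% in DMSO, if the titre applies to these cells. That is a six- to sevenfold drop, or about 85%, slightly short of 90% because some control cells are infected more than once.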